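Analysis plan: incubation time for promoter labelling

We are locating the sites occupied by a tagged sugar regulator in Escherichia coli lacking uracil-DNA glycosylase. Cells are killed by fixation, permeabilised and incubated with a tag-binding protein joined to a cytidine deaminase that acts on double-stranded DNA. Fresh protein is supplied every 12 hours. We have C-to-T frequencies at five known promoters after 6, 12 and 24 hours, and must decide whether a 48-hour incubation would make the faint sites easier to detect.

We will model editing as ordinary accumulation. That model can fail in growing cultures, where editing may peak at about a day and then fall, probably because cells with costly mutations are outgrown. Our cells are dead before editing starts. No genome can leave more descendants than another, so competition gives us no reason to stop early.

1. We will confirm that all samples were amplified with a uracil-tolerant polymerase, since the edits remain as uracil.
2. At each promoter's most edited base, we will subtract the untreated background and fit f(t) = A(1 − exp(−kt)), where A is the accessible fraction and k is the editing rate.
3. We will use each fit to predict the 48-hour value. If the points show little curvature, A is poorly determined and we will report a range.
4. We will adopt 48 hours if the faint sites are still rising, and include a matched deaminase-only control to check that they remain distinguishable from background.

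We expect editing to increase or level off.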